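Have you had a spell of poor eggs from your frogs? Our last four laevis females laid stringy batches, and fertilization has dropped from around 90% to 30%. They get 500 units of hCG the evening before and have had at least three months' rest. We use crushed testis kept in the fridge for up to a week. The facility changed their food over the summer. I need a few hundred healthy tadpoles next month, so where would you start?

I'd start with the females. Stringy eggs usually reflect poor maternal condition, and old sperm can't cause them. Four in a row suggests something colony-wide, with the new food the leading suspect and summer water temperature next. Your hCG dose and rest period are reasonable. Because recovery can take two or three months, order four to six proven females now, or borrow some, allowing a couple of weeks to settle.

Ask the facility to restore the old diet and check that the frogs are eating and holding their weight. Go through the water records too, looking for about 18°C, stable pH and conductivity, and negligible ammonia and nitrite. Thin frogs or red skin need the vet.

Aging testis could be adding to the low fertilization, especially if it is stored already crushed. Keep it intact at 4°C in L-15 with serum and gentamicin, and crush a piece just before use. The quickest test is to split eggs from one of your females and one outside female between fresh and stored testis, then count cleavage at about two hours. If only your female's eggs fail with both, it's the colony. If fresh testis rescues them, it's storage. If everything fails, remake the buffers and replace the hCG.

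For the real run, prime three or four females with 50 units of hCG three to five days ahead, give your usual 500, and hold them at 16 to 18°C overnight. Collect fresh eggs hourly, keep females separate, and discard stringy or white ones. Remove all buffer, mix with sperm for five minutes, then flood with 0.1× MMR. Sort for even cleavage, rear about 50 to 100 per large dish, and remove dead embryos daily.

Even at 30%, 2,000 eggs give 600 embryos, though poor batches often fail at gastrulation, so start early enough for a second attempt. If the first goes badly, order embryos or tadpoles from a Xenopus supplier or resource center.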